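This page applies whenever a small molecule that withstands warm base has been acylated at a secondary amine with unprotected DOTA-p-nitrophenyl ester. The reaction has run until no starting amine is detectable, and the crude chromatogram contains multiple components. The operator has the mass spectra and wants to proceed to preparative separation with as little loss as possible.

1. Check for species 121, 242 or 363 Da above the conjugate. They are product bearing surplus p-nitrophenyl groups, so cutting them away as impurities costs yield.
2. If you find any, hold the stirred mixture at 70 °C for roughly 3 hours before any workup. Warming with the base still present strips off those groups.
3. Repeat the LC-MS, because this duration is only a working guide. The heavier species should have merged into the product peak.
4. Run the HPLC now, when the conjugate can be collected as one compound.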